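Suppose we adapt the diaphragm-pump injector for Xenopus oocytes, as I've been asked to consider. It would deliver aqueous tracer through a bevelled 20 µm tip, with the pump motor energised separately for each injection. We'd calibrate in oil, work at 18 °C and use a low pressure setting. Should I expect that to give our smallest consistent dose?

Every dose here begins with a climb from zero towards a release point. If a climb levels off near that point, small disturbances can shift the release greatly, and short attempts become unreliable.

In oil, the release point is set by surface tension, and a finer tip raises it. I therefore suspect that low pressure will give blanks or demand long pulses, leading us to overestimate the minimum dose. This mechanism is only probable, and oocytes add their own backpressure.

With a 110 µm needle in oil, maximum pressure for 10 ms or less gives the smallest repeatable drop, about 25 nL, and lower pressure roughly doubles it. Those numbers won't transfer to my tip. I'll start at maximum and 10 ms, lengthen if nothing emerges, and find the shortest stable pulse in 1–2 ms steps. I'll repeat at two lower pressures, compare photographed drops, and check the winning setting by measuring tracer recovered from individual oocytes.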